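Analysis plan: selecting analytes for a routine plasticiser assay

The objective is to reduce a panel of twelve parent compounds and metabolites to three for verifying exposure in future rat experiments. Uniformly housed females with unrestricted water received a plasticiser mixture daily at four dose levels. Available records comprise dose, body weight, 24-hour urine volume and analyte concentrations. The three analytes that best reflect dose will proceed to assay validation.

Candidates will be ranked initially by the R² of concentration against dose. Blanket conversion to amount excreted could weaken most relationships and distort the shortlist, because it adds collection error while leaving metabolic and assay variation untouched. Even polar metabolites may lose fit or gain merely a few hundredths, so scatter will not be presumed to reflect dilution.

As supporting evidence is limited, amount (concentration × volume) will also be fitted in the same animals. It will replace concentration for an analyte only if a bootstrap interval, resampling rats within dose groups, demonstrates a convincing R² increase.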